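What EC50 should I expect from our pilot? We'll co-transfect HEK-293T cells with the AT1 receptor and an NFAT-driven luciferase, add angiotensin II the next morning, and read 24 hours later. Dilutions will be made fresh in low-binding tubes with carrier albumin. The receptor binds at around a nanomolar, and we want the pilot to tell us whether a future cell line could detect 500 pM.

Peptide sticking to plastic is the familiar reason for a shifted curve, but your tubes and carrier should keep that small.

I'd look harder at using a very mixed population to forecast a more uniform one. Freshly transfected cells differ enormously in gene dose, which probably distorts both their resting output and their response, so the combined curve needn't track binding affinity.

With this receptor and host driving a combined CRE-SRE-NFAT promoter, the error is pessimistic, and your NFAT reporter may well behave likewise. Don't be surprised by an EC50 of order 100 nM, even with handsome induction at the top, from a design that is subnanomolar in stable cells. You might wrongly write off 500 pM. That gap rests on thin evidence, so don't use it as a conversion factor, and don't assume that titrating DNA closes it.

To get the number you need, stably integrate the receptor with a selectable Sleeping Beauty transposon. Select for about ten days, starting from 5 µg/mL blasticidin if that's your marker, and confirm that untransfected cells die. Transfect the reporter into the pool and fit a curve from 1 pM to 10 µM. See whether 500 pM clears the vehicle mean by three standard deviations there before considering amplification.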